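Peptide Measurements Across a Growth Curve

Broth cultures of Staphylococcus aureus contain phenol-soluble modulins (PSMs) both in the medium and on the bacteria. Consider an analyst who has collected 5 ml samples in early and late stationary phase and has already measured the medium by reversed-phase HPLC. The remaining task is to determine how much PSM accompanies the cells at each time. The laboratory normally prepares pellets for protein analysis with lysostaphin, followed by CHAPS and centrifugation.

A "total" obtained from that routine preparation is likely to be smaller than the surface pool alone. Digested cells yield more protein, yet less PSM, than intact cells washed with the same detergent. One untested explanation is that the amphipathic peptides bind released proteins or lipids and are discarded on clearing. The supporting evidence is limited, and the size of the loss should be checked locally with a divided pellet.

The essential precaution is to leave the cells unbroken.

1. Vortex the pellet in 300 µl of 6 M guanidine hydrochloride for 10 minutes, and centrifuge for 5 minutes at about 20,000g.
2. Dry the supernatant, take it up in 1 ml of 40% acetonitrile, and centrifuge.
3. Dry 800 µl, dissolve it in 300 µl of water, clarify, and inject 100 µl onto a polymeric reversed-phase column.
4. Elute at 1 ml/min with 0.1% trifluoroacetic acid, holding 50% acetonitrile for about 32 minutes before an 18-minute rise to 90%.
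5. Quantify at 215 nm against N-formylated standards, and divide by the 1.33 ml of culture represented.

The result is extractable surface PSM. The intracellular amount remains unknown.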